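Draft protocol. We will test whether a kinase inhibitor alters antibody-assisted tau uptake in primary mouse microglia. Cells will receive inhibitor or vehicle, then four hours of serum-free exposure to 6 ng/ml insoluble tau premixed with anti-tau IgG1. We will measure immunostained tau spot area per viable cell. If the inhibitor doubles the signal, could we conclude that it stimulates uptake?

Comments. Unequal cell numbers are the usual concern with a drug, but scoring per viable cell allows for them.

The draft does, however, treat what remains as a record of what came in. Leftovers also grow when removal slackens. At some chromatin boundaries, the supposed fast-exchange marker H3.3 is enriched despite slow exchange, possibly through long residence. Your leftover is undigested tau, so a drug that impairs clearance could be reported as a stimulant.

Anti-tau IgG1 can roughly halve staining in these cells, and blocking Fcγ receptors gives about twice control, probably through poor degradation. Your inhibitor might mimic that blockade, so revise as follows.

1. Run isotype controls with and without inhibitor, and score tau lowering against each.
2. For comparison, add anti-CD16/CD32 to separate wells 1.5 hours beforehand, titrating up to about 3 µg/ml.
3. Measure tau loss from the medium before attributing brighter cells to greater uptake.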